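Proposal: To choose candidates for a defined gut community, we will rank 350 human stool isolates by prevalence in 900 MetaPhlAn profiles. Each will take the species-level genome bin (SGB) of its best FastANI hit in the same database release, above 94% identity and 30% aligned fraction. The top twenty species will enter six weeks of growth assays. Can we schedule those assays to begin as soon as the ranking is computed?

Review: The ranking uses an identifier issued by one procedure to retrieve a number filed by another. Procedures that share a vocabulary needn't apply it alike, and their disagreements can be systematic. Here overall genome similarity names the isolates, while marker genes name the profile rows. Even within one release, MetaPhlAn can report all the isolates of a bin under a different SGB. A widespread species could then score zero, or inherit another's prevalence, and you would spend six weeks on the wrong shortlist.

Please schedule one computing step ahead of the ranking. With only 350 genomes, simulate reads from every one separately, at tenfold coverage and the cohort's read length. Profile them with the cohort's software version, database and settings, and tabulate the two labels against each other. Adopt MetaPhlAn's label for bins that consistently disagree, and settle mixed bins genome by genome. Isolates below your cutoffs should take their profiler label too, being dropped only if neither method assigns them. Book the assays to follow the ranking made with these reconciled labels.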